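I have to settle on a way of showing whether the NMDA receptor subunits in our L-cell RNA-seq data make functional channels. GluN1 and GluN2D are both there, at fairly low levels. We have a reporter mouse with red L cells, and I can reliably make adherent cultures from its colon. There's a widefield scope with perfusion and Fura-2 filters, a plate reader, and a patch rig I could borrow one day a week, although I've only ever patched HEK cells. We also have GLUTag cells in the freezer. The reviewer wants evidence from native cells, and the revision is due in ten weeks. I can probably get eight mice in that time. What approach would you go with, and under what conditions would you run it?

I'd use Fura-2 imaging of red L cells in your colon cultures. It gives native-cell evidence with methods you mostly have, whereas learning to patch small currents one day a week is risky.

- Image after one or two days on Matrigel-coated glass, loading with 5 µM Fura-2 AM for 30 minutes and washing for 15, both with 1.2 mM magnesium.
- Apply 100 µM NMDA plus 10 µM glycine for a minute in low-magnesium saline with normal calcium, switching two minutes beforehand and restoring magnesium afterwards. Magnesium blocks the channel, but crypts can detach rapidly without it, probably because integrins need it. The safe level is uncertain, so rehearse the full sequence at 1.2, 0.6, 0.3 and 0.1 mM and use the lowest that preserves attachment and responsiveness.
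- Repeat with 50 to 100 µM D-AP5, then after washout, leaving five minutes between applications. Reversible block is your key result.
- Finish with 30 mM KCl to confirm viability, and include glycine-only controls.

Use two mice for optimisation and five or six for data, aiming for at least 50 L cells and finishing by week seven. Report the responding fraction per mouse, since low expression may mean only a subset responds. Keep glutamine out of the saline because it stimulates L cells.

If signals are marginal by week three, ask an experienced patcher to record NMDA currents, including at +40 mV to relieve residual magnesium block, which can reveal channels that barely move calcium. GLUTag cells are useful for supporting pharmacology, but tolerate magnesium-free solutions that crypts may not and won't satisfy this reviewer. A plate reader would lose the L-cell signal among its neighbours.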